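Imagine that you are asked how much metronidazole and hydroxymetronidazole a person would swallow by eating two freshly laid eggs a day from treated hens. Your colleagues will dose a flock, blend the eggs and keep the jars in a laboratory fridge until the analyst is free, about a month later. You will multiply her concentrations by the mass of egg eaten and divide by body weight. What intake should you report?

Your consumer eats the eggs fresh, but your analyst gets them after a month in the fridge. A residue chemist would stop you there. In that time, blended egg from dosed hens typically loses over half its metronidazole and some three quarters of the metabolite.

Now follow that through the arithmetic. Intake is proportional to concentration, so your estimate would be less than half the truth for the drug and about a quarter for the metabolite. An egg that began with a few micrograms per kilogram might enter your spreadsheet as containing nothing.

Could you just multiply by two and by four? No, those averages are unreliable for any particular jar, and you cannot multiply a non-detection back into existence. From jars chilled for weeks, positives give you only a minimum intake, and negatives leave the question unanswered.

So talk to your colleagues before they collect anything. Have them freeze the blends at −20 °C straight away and get them analysed within a month, during which both compounds hold steady. Put those concentrations into your intake calculation.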